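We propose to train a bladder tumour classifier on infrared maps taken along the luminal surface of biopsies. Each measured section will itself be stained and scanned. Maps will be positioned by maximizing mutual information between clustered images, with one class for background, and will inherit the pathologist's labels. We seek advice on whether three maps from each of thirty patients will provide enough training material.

Most reviewers would worry about anatomy changing between adjacent cuts, but you stain the very section that you measure.

My concern is that you choose positions by one number, among candidates that differ in something besides correctness. Whenever such a difference contributes to the number, it can reverse the ranking. Mice with spinal cord compression offer an example: the stronger group can score as more impaired on a walkway, probably because pain also shortens the stride.

Your counterpart to pain is the glass beside each biopsy. Mutual information asks only whether one label predicts another, so urothelium lying consistently over glass counts in a position's favour. It draws maps toward background-rich windows, and a background class does not prevent this. Misplaced maps would inherit false labels, and you might conclude that spectra cannot distinguish tumour. More patients would bring more of the same error.

Please settle placement before sample size. Identify background from raw integrated absorbance in the maps and from near-white pixels in the scans. At each position, find the proportion that is background in one image only, m, and in both, b. Replace MI with restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), taking the final term as zero if b is zero. With α = 0.25, this mildly penalizes tissue–background overlap and imposes no correspondence among tissue clusters. Count a map toward your total only if m is small, internal structures align, and its location survives changes in α and cluster number.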